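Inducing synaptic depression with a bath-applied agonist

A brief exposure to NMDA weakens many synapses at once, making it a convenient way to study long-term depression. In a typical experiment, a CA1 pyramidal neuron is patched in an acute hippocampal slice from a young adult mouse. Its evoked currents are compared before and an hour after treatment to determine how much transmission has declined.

Washing alone is unreliable here. In practice, some neurons never repolarize after just 3 minutes of 20 µM NMDA, and excluding them can favor resistant cells. End the pulse by switching immediately to the antagonist APV, at 100 µM for 5 minutes. Include 1.3 mM MgCl₂ and 1 mM sodium ascorbate in the artificial cerebrospinal fluid throughout. Depression still develops, though the recipe's effect on cell loss has yet to be measured against washout. Run time-matched controls with APV alone, and record how many cells each group loses.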